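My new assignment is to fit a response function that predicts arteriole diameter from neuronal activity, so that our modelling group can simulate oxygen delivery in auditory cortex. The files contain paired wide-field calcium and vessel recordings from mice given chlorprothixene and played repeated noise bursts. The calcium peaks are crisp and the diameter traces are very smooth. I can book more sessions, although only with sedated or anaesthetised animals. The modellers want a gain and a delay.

Those smooth traces bother me. Chlorprothixene can leave calcium responses looking ordinary while almost eliminating dilation, so a direct fit could give the modellers a near-zero gain caused by the drug, along with a meaningless delay.

The evidence is narrow and other labs' findings are mixed, so I will check. I will compare sound trials with silent periods and look for a vascular spectral peak at the burst repetition frequency.

For the fit, I need sessions under about 1% isoflurane with chlorprothixene omitted altogether. That should retain or amplify dilation, though with a lag. Going above roughly 1.5% risks blunting it again. After a brief induction, I will let diameter settle, record arterioles in responsive cortex, note their size and depth, and space trials according to anaesthetised pilots. I will express averaged traces as 100 × (diameter − baseline) / baseline and fit only once dilation clearly exceeds background fluctuations.

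Both parameters will go out labelled as isoflurane values. Simulating normal coupling would require awake data.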